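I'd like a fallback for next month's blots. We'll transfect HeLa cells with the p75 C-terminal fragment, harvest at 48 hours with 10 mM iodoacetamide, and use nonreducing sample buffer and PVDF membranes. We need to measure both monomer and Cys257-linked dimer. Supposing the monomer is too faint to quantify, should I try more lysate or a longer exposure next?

Both options assume that a weak band means little protein. When you hold back a denaturing ingredient to save a complex, though, protein can be plentiful and simply fail to separate. Boosting the signal then brightens the unresolved material too.

Your missing ingredient is reductant. Without it, this fragment can smear at the monomer's expense, probably through aggregation, and iodoacetamide doesn't guarantee otherwise. A longer exposure would still undercount monomer.

Try 1% β-mercaptoethanol in the sample buffer next. That is a fifth of the usual strength, and it clears the smear while the transmembrane dimer survives. The value isn't well optimised, so split one lysate among 0%, 1% and 5%, heat them identically, and leave blank lanes between them because reductant diffuses. If 1% removes your dimer, use less. If the lane still smears, use slightly more.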